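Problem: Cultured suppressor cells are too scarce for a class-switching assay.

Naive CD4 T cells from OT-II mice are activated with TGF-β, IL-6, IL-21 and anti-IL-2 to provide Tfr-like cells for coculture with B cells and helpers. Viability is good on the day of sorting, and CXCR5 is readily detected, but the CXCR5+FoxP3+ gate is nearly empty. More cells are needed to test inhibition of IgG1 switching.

Remove the IL-6, IL-21 and anti-IL-2. They undermine FoxP3 induced in vitro, and TGF-β raises CXCR5 without them. Do not substitute recombinant IL-2, which holds CXCR5 down, since the culture makes enough to support FoxP3.

Restart with naive cells on plate-bound anti-CD3 and anti-CD28. From the first hour, supply only TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL, 10 µg/mL and 10 µg/mL respectively. Sort 3.5 days later without replating. Aim for about 40% in the gate, checking this in a small run with your strain.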